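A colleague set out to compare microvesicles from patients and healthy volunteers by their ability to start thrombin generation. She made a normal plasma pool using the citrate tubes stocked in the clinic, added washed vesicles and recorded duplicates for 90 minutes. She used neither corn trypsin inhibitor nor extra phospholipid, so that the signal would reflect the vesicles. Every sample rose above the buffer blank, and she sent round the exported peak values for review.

Both omissions are correct, but rising above the blank does not make a sample measurable. Look at the volunteers' raw traces. Tissue factor pathway inhibitor (TFPI) in the pool damps such a feeble trigger, so expect long lags, discordant duplicates and tails that never reach baseline. An unfinished trace has no calculable endogenous thrombin potential, and its peak reads too high for lack of the alpha-2-macroglobulin correction. Excluding these samples would discard the very people who define low activity.

She should repeat the run with TFPI blocked. Give the plasma, including that for the calibrators, 15 minutes at 37°C with inhibitory anti-human TFPI antibodies. Begin at 100 µg/mL and adjust until weak samples finish while blanks stay flat.

She should also make a fresh pool in tubes selected for low contact activation, such as Sarstedt Monovette 0.106 M citrate, discarding each donor's first tube. Otherwise the tube itself may start thrombin formation. Tube choice has less direct support than the antibody step, so the clinic's tubes could stay if they give flat 90-minute blanks after antibody treatment.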